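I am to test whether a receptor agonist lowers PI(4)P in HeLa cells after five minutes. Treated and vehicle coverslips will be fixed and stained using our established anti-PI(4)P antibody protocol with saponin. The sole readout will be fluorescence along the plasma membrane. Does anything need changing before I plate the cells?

Antibody staining becomes a problem when I need several PI(4)P pools in the same cell, because saponin shows the plasma membrane while the Golgi requires digitonin. For that job I would use a recombinant probe with its full recipe of warm fixation and cold saponin staining. Here, though, I am measuring only the plasma membrane, which is exactly what the antibody shows in saponin. Missing Golgi signal cannot alter that answer. I will keep our usual protocol, process treated and vehicle coverslips together, and report the result as plasma membrane PI(4)P.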